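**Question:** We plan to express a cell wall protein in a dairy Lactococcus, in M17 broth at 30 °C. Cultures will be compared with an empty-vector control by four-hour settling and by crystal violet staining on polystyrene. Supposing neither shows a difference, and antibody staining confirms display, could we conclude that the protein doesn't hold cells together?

**Best answer:** Both tests need something besides the property you care about, and whatever lacks that something scores as inactive. In nematodes, a sensory mutant can depend on the regulator DAF-16 for long life while, for unknown reasons, its two standard reporter genes stay uninduced.

Your extra demands are clumping in suspension and attachment to plastic, so you could wrongly dismiss the protein.

A surface protein can fail both tests yet make packed cells harder to separate. The evidence comes from a marine bacterium, so in Lactococcus this is a suspicion to check. Spin 5 mL at OD600 0.5 for five minutes at 3,200 × g. Keep pellet and supernatant in place, roll at 33 rpm, and follow OD at the top for two hours, adjusting until the control disperses gradually. A slower rise would suggest cohesion. Until then, report cohesion after forced contact as untested.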